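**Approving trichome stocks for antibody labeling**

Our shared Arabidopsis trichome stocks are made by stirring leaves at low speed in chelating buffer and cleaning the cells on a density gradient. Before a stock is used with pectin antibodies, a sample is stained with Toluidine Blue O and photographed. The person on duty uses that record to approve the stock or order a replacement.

1. Move 20 µL of stock, washed into phosphate-buffered saline, with a cut tip. The wider opening lets branched cells pass.
2. Mix in 20 µL of 0.02% dye to reach the customary starting strength of 0.01%.
3. **Allow at least one hour in the dark.** This step matters most, because a quick look would condemn usable stocks. Stirred cells take up color slowly, probably because their walls are intact, and the gradient does not change that. The five-minute timing for vortexed cells does not carry over.
4. Prepare a vortexed sample and a Ruthenium Red sample alongside. The first tests the dye solution, and the second checks independently for pectin.
5. Approve stocks whose walls turn pinkish purple. This shows that acidic polysaccharides remain, although some may have been extracted.
6. If only Ruthenium Red colors the stock, compare 5, 30, 60 and 120 minutes in Toluidine Blue O. Pectin is present, and the hour is a working guide with only qualitative support.
7. Hold a stock for chemical testing when both stains stay weak, since only then is depletion a reasonable suspicion.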